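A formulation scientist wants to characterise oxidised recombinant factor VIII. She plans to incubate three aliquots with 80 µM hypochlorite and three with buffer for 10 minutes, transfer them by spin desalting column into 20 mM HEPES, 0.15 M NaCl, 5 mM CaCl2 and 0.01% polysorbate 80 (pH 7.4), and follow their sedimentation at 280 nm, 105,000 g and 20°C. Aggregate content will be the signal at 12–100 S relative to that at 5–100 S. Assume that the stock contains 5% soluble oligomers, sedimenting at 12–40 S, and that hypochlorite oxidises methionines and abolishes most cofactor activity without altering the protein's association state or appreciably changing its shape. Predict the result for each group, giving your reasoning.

The centrifuge reports how fast material absorbing at 280 nm moves, which depends on its buoyant mass and friction. It does not register cofactor activity. Oxidising a methionine adds only 16 Da, so even dozens of oxidations change the mass of factor VIII by well under 1%. With shape and association unchanged, the main species should stay at roughly 7 S and the oligomers at 12–40 S.

I would consider whether something else could contribute to that absorbance. Polysorbate 80 forms micelles at 0.01% and absorbs weakly at 280 nm, but they sediment at roughly 2 S or less, outside both of your integration windows. Hypochlorite could also alter some tryptophan absorbance, but a change shared by monomer and oligomer cancels in the ratio. Even a 20% selective loss of oligomer absorbance would only move the result from 5% to about 4%.

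The other concern is that oligomers might escape measurement. Desalting resin excludes both monomer and soluble oligomers, so they should elute together, and the polysorbate limits adsorption. At 105,000 g, a 40 S particle moves roughly 0.25 mm per minute and takes most of an hour to cross the solution column, so scanning from the start will capture it. Neither step is likely to remove much of this population, and nothing in your assumptions would make losses differ between groups.

I expect about 5% aggregate in both the buffer and hypochlorite groups, with essentially superimposable normalised distributions. That signal comes from the oligomers already in the stock, so finding it after oxidation would not indicate induced aggregation. The oxidised protein will look normal by sedimentation despite having lost most of its activity, and showing the damage will require a cofactor assay and peptide mapping for methionine sulfoxide.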